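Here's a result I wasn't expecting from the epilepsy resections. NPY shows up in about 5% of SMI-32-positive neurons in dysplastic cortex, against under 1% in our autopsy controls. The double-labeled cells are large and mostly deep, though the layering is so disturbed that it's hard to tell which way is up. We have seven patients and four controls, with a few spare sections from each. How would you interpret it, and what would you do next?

Leave their type undetermined for now. Dysmorphic neurons accumulate neurofilament and can express NPY, possibly in response to seizures, but NPY mainly marks interneurons, and SMI-32 may label some large ones. Postmortem delay and longer fixation could also lower your control figure, and dysplasia changes which cells SMI-32 labels.

- Start with existing slides. Compare dysplastic cortex with any normal-looking margin, measure soma size, and use distance from white matter in place of layers. Check for multipolar versus pyramidal shape, though dysplasia makes this less reliable.
- Check NPY interneurons in the controls, since weak staining suggests poor preservation, and exclude lipofuscin using an empty channel.
- Stain spare sections for NPY and SMI-32, adding the principal-cell marker neurogranin to one, GAD67 to another, and phospho-S6, which would support dysmorphic identity, to a third. Multipolar, neurogranin-negative cells are probably interneurons, even without detectable GAD67.

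Count blind where possible, treating each person as one observation. Nondysplastic epilepsy resections would be the best additional controls for separating dysplasia from seizure effects.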